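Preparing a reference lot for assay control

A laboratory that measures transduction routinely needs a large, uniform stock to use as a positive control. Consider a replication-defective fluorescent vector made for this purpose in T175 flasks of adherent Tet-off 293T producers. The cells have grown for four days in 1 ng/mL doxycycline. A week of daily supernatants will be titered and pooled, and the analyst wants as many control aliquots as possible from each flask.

Production should be started with a simple medium replacement, without rinsing. Although a rinse seems the surest way to remove the repressor, it tends to leave a smaller and less predictable pool, probably because it weakens the monolayer and costs later harvests.

Gently empty each flask and at once add 35 mL of warm, doxycycline-free complete medium, pipetting slowly against a cell-free wall. Replace this after 24 hours, discarding the spent medium. Begin saving supernatant at 48 hours, and keep collecting and feeding daily until many cells are lifting.

Dilution explains why this works. The fraction of dissolved drug remaining is the leftover volume divided by the total volume after refilling. A leftover 0.5 mL thus gives about 0.014 ng/mL, and the next feed reduces that again.

Count detached cells and measure infectious titer in each collection. Express flask performance as the sum of titer × volume divided by growth area. This recommendation rests on limited evidence, so a laboratory with a different line or much more doxycycline should compare that total in replicate rinsed and unrinsed flasks.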